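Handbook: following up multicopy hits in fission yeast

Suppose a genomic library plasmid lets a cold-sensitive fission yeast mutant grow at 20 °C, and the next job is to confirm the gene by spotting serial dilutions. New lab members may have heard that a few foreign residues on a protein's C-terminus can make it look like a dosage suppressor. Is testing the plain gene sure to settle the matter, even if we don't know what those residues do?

The usual confirmation is a tagged subclone, but a tag can mimic a vector-encoded tail, so both plasmids may rescue while the wild-type gene fails. This is established for Sgv1 in H3K36R budding yeast on caffeine, which makes it something to check in fission yeast. The plain gene does give a dependable test, however a tail might act.

1. Sequence both insert–vector junctions. Translate any frame entering the vector to its first stop, and record residues lost and gained, because about ten can matter.
2. Clone the full-length, untagged gene, with its native promoter and 3′ UTR, into the same vector. This supplies extra normal protein.
3. Spot it beside empty vector, the library plasmid and any tagged version on the same plates, so that growth is directly comparable.
4. If it fails, keep the candidate, since insert boundaries and UTRs also differ. Rebuild the library variant and a full-length version with an unrelated tail, holding promoter and UTR constant. Rescue by both shows that the altered terminus is responsible.

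Credit dosage only when the untagged gene rescues comparably.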